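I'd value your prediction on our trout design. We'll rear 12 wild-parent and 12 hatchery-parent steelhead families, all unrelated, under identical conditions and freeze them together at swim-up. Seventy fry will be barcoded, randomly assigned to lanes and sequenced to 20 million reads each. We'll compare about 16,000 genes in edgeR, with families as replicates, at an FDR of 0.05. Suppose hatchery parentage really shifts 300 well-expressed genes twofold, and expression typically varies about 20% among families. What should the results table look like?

I'd start with the noise. With 20% variation among families and 12 families per side, the standard error of the group difference is roughly 0.2 × √(2/12), or 0.08 in natural log units. Counting noise adds little for well-expressed genes at your depth. A twofold shift is 0.69 on that scale, about eight standard errors, so you should miss very few.

Could testing 16,000 genes throw up a similar list between any two sets of families? At an uncorrected p of 0.05, you would get around 800 chance hits. But edgeR estimates the family variation from your replicates, and the FDR correction pulls the cutoff down to roughly p = 0.001. Since the families are unrelated and lanes are randomised, a split with no real difference would usually yield no hits at all.

So expect roughly 315 significant genes. Nearly all 300 real ones should head the table, with log2 fold changes near +1 or −1 and tiny adjusted p-values, followed by around 15 false positives, mostly near the cutoff.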